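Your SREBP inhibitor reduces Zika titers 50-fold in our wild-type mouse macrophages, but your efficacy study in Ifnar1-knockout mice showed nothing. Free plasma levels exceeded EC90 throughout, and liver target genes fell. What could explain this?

My best bet is that the compound works through type I interferon, which Ifnar1-knockout mice cannot respond to. Restricting cholesterol synthesis in macrophages can trigger STING-dependent interferon signaling, so the drug could engage its target fully and still do nothing in that strain. Your exposure and liver data make simple underdosing unlikely.

The quickest test is a dose response in wild-type and Ifnar1-knockout macrophages side by side, or in wild-type cells with the blocking antibody MAR1-5A3 (about 10 µg/mL). Measure titers, viability, Ifit1 and an SREBP target such as Hmgcs1, and adjust the inoculum to get comparable infection. If protection disappears while Hmgcs1 still falls, repeat the efficacy study in human STAT2 knock-in mice with mouse-adapted Zika, reading early viremia. Antibody-treated wild-type mice would have the same flaw as the knockouts.

If protection persists, the next suspect is lipid supply, since cells in vivo may get enough from circulating lipoproteins to bypass the block. Add LDL or more serum to your cultures. A large loss of potency would argue for combination treatment or another target.

Finally, liver engagement doesn't prove activity where Zika replicates. Check target genes and drug levels in any banked spleen and brain, and test the compound in neural cells. Poor brain penetration could explain unchanged survival, though not unchanged early viremia.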